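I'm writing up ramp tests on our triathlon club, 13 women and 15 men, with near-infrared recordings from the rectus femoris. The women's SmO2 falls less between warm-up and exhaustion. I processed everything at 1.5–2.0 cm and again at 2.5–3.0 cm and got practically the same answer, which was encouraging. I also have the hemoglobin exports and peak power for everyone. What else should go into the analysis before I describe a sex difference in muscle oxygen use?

You need each athlete's adipose thickness at the probe site. Women often carry more thigh fat, and even a triathlete's few millimetres can weaken the measured fall, because fat desaturates less than muscle. The slope calculation largely removes pigment effects, but fat lies within both pairs' sampling volumes. Your second analysis may simply have repeated the same bias.

Once you have thickness, plot each person's fall against it, marking women and men separately. Fit fall = a + b × thickness for each pair and give b's confidence interval. A negative slope supports dilution, particularly if it appears within each sex and persists after allowing for fitness. A flat slope over a narrow range won't clear the measurement.

Next, sum oxygenated and deoxygenated hemoglobin to get HbT, and calculate 100 × (HbT_long − HbT_short)/HbT_short. A positive value points to layered tissue despite matching saturations.

If thickness predicts the falls, call them probably attenuated and include it in your sex comparison. If the women's and men's thicknesses barely overlap, say that you cannot separate the two explanations.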